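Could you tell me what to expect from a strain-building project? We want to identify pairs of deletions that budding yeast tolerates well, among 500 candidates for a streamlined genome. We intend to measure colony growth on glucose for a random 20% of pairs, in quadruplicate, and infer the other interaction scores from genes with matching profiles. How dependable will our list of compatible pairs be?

Your inference rests on matching profiles that have mostly been measured in different places. For a position to help in any such comparison, it must have been sampled twice, once on each side. Useful evidence thus dwindles with the square of the sampled fraction, and the closest matches probably become partly a matter of luck.

For you, each gene will have about 100 scores, yet two genes will share only about 20 partners. Since most pairs barely interact, a mistaken neighbor will usually contribute a score near zero. I'd expect some sick combinations to be listed as compatible, though I can't say how many.

With this much unmeasured, you may get better predictions by crossing a random reference panel against every candidate. A panel of 50 gives all genes about 50 common partners and costs 23,725 pairs, including crosses between members. That leaves roughly 1,200 from your budget.

Not every lab finds an advantage, so begin by hiding 80% of a similar dense map, many times under each layout, and see which misses fewer sick pairs. If it's the panel, draw your 50 at random and spend the remainder on random pairs outside it. Keep those scores out of the similarity and feature calculations, and use them to count how often a pair called compatible really grows well.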